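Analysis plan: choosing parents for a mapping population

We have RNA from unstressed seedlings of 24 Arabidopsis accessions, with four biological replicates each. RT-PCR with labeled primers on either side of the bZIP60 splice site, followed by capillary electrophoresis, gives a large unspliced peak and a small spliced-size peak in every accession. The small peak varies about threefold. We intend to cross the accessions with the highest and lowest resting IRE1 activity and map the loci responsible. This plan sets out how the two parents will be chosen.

Accessions will be ranked only after subtraction of a genomic DNA background. Entirely unspliced template can yield a small, reproducible spliced-size peak, probably because PCR must cross a double hairpin. A ranking of raw peaks could therefore reflect bZIP60 abundance, and we would map the wrong trait. Water and no-RT controls cannot reveal this because they lack amplifiable unspliced template.

1. We will reamplify the samples alongside replicate genomic DNA reactions, with identical primers, polymerase and cycling, and load everything on one run. Genomic inputs will approximately match each accession's unspliced template. We will include DTT-treated seedlings and, if available, IRE1 double mutant cDNA, which also covers reverse transcription artifacts.

2. Template dilutions will show whether both peaks respond linearly under the same conditions.

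3. If the unspliced signal saturates, percentages would be inflated, so we will measure copies. In vitro transcribed spliced RNA, initially spanning about 1 to 1,000 copies, will be processed like the samples, and peak area will be fitted against copies over the linear range. Copies per microgram equal N × D / m − B, where N is interpolated copies, D is the cDNA dilution factor, m is micrograms of input RNA, and B is the genomic background on that scale.

4. If both peaks are linear, we will calculate f = S / (S + U) from the spliced and unspliced molar signals, dividing any slower, probable heteroduplex peak equally between them. With b as the same fraction for genomic DNA, percent spliced equals 100 × (f − b) / (1 − b).

5. Detection requires an uncorrected value more than three standard deviations above the background mean. The mutant must correct to about zero, and the DTT sample must be clearly positive.

Accessions below the threshold will be listed, unranked, as "no splicing detected above background," although lower activity remains possible. The cross will proceed only if the high parent passes the threshold and clearly exceeds the low parent after correction.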